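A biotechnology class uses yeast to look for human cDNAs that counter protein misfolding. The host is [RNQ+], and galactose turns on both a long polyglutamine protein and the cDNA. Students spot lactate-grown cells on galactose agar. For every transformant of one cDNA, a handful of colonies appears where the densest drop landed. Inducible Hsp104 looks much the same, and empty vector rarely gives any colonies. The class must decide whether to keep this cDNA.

Such plates arise when polyglutamine aggregates within hours, ahead of a suppressor induced alongside it. Only a minority of cells become protected, probably by gradually losing Rnq1 seeds.

**1. Should the colonies be dismissed as chance mutants?**

No. Chance escapers should also appear with vector. Count colonies for both, because a surplus across independent transformants supports keeping the cDNA.

**2. Which experiment would give a clearer answer?**

Preinduce the cells. Grow fresh transformants from one stock in selective lactate at 30°C, and shift an aliquot into selective 2% galactose overnight. Spot equalized tenfold dilutions of both cultures on selective galactose and glucose. Look for uniform rescue after preinduction while vector stays inhibited. Glucose spots may vary because some cells die overnight.

**3. What checks does the conclusion need?**

Evidence for extending this to human genes is thin, so first confirm that the timing separates Hsp104 from vector. Then retransform, verify polyglutamine expression and compare soluble with pelleted Rnq1. Rescue through seed loss would not demonstrate protection while the prion persists.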